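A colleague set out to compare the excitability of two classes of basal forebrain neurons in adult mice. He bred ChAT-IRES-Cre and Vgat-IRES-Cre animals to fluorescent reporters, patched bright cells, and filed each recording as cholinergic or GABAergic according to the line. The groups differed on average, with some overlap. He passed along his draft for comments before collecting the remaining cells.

The GABAergic group needs the most attention. A reporter remains on even if Cre was present only during development, and in this region a Vgat cross can light up a majority of cholinergic neurons. Some of the overlap could therefore come from misidentified cells, although the traces alone cannot establish that.

He should repeat that group in Vgat-IRES-Cre adults injected with about 30 nl of a Cre-dependent fluorophore AAV, leaving four weeks before recording. He should confirm the label by Vgat in situ hybridization, make sure injected Cre-negative littermates stay dark, and add biocytin to his pipette for later identification.

His cholinergic recordings are probably sound. ChAT crosses typically label cholinergic cells almost exclusively, so switching to virus would gain him little. Experience does differ between labs, however, and either route needs ChAT immunostaining. He can keep that group if at least 95% of fluorescent cells in the recorded area stain positive, after dropping any mouse with obvious off-target expression.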